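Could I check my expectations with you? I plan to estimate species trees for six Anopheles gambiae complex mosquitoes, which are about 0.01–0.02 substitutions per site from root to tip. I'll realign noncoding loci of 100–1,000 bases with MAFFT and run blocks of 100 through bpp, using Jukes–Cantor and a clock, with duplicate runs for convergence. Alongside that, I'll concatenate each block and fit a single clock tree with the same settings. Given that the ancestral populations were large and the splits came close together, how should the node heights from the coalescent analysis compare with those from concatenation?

I start with what each height measures. In bpp, a node marks when populations separated. Concatenation forces all loci onto one tree, so its nodes reflect average sequence divergence, which includes the wait for lineages to coalesce in the ancestor. For two sister species, that adds about θ/2, where θ is the ancestral 4Nμ. An illustrative θ of 0.01 would add 0.005 substitutions per site, a large share of this tree.

Could Jukes–Cantor distort the comparison? It ignores unequal base frequencies and rates, but these matter mainly when sites change repeatedly. At pairwise distances of at most 0.02–0.04, I would roughly expect errors of a few percent, shared by both analyses and far too small to erase that gap.

I also wonder about introgression, which is well known in this complex. It can pull bpp's split times towards the present, since a model without gene flow requires every between-species coalescence to predate the split. That would usually widen the gap.

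So I expect the coalescent node heights to be consistently lower than the concatenated ones, by something like half the ancestral θ, with the greatest proportional difference at young nodes with large ancestral populations. I would compare only clades that both trees recover, because short internal branches may produce different topologies.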